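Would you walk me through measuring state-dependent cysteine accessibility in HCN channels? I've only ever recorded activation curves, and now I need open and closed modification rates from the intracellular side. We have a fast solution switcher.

Use inside-out patches, with your cysteine in a background confirmed insensitive to MTS reagents. Keep cAMP constant, let rundown settle, then choose closed and open voltages from your activation curve, typically 0 and −140 mV.

Apply MTSET for 0.1 to 1 second, either while closed or after activation plateaus. Wash before changing voltage, give a test pulse, and repeat until the effect saturates. Start around 10 to 100 µM, increasing toward 1 mM for slow reactions. Dilute immediately before use, since it hydrolyzes within minutes.

Fit current against cumulative exposure with an exponential. The rate constant is 1/(τ × concentration). Collect about five fresh patches per state, and time your solution exchange with a potassium concentration jump.

Treat very slow closed rates as upper limits, because occasional openings could explain them.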